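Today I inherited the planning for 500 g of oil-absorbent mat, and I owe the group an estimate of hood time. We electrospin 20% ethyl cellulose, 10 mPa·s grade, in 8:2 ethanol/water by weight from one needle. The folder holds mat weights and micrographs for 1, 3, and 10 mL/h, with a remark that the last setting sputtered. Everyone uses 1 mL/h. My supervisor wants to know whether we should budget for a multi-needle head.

Spinning quality in this solution can fall and then recover as feed rate rises, so records ending at 10 mL/h cannot tell me what one needle can make. At 100–150 mL/h, I can expect a steady jet and porous, bead-free microfibers, more uniform than our present ones. Fast flow probably outruns drying at the tip, and ethanol loss may precipitate the polymer in flight, though that explanation is unproven.

Before estimating anything, I need to do the following.

1. I will set up in the fume hood with a grounded collector, since much ethanol will evaporate. I must check that the pump can sustain the back pressure, which may stall it above 150 mL/h.
2. I will spin downward from a 22 G needle at 15 kV across 20 cm, near 25 °C and 40% humidity.
3. I will run 1, 10, 30, 60, 100, and 150 mL/h, continuing through intermittent jetting. The cone should retreat into the needle at the highest rates, which is no reason to stop.
4. I will collect for ten minutes at each rate, vacuum-dry, and weigh. Yield is dry mass divided by the product of feed rate, time, and polymer mass per solution volume. Some fiber will be lost to the walls.
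5. I will check beads and diameters by electron microscopy, and cut fibers frozen in liquid nitrogen to see internal pores.
6. I will choose the fastest rate that repeatedly gives steady jetting and separate, bead-free fibers.

Spinning time is then 500 g divided by dry output per hour. At roughly 0.2 g/h, our usual setting implies 2,500 hours. At roughly 25 g/h, the fast regime would need about 20, making extra needles unnecessary. Those expectations rest on one formulation and apparatus, so my estimate will use our own weights. The pores should help oil uptake, but I must check that the weaker mats survive handling.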